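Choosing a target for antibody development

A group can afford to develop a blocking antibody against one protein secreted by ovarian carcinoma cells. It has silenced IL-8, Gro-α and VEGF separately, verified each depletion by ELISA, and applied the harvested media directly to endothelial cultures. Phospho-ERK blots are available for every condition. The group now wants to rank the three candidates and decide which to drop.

A ranking is premature until the assay is known to respond to a loss of ligand. Tumour medium may drive ERK so hard that the remnant of a silenced factor, together with redundant ligands, keeps the signal at its ceiling. Dropping candidates with unchanged bands could then discard a real contributor.

Begin with a dose curve of control medium, using full strength, 1:5, 1:20, 1:50 and 1:100, and extend it until five-minute phospho-ERK declines. Select a dilution slightly below the plateau that still gives a strong signal. If full strength is already submaximal, retain it. Otherwise, bring control and knockdown media to the selected dilution with serum-free medium, and hold it constant through independent replicates.

Only then compare the candidates, allowing for differences in depletion. Trust reductions that recur with independent siRNAs, reverse when recombinant protein restores the diluted control concentration, and are matched by neutralisation. Partial reductions are expected because many ligands feed ERK. Present the ranking with its dilution and the full-strength results, since necessity in a tumour requires separate evidence.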